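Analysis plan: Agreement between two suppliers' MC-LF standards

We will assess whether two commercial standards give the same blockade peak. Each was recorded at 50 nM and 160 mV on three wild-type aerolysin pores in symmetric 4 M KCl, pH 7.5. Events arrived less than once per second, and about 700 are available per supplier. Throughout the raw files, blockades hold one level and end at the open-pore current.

The recordings will be analysed as collected. A slow event rate would suggest overloading if blockades were stepped or failed to clear. Ours are single-level and reversible, so no repeat at lower concentration or higher voltage is warranted.

For events lasting up to 10 seconds, we will express the current drop as a percentage of open current. We will fit Gaussians to these percentages and exponentials to dwell times. The primary comparison will be the difference in blockade peak between suppliers, judged against pore-to-pore variation, because dwell times discriminate poorly among congeners.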